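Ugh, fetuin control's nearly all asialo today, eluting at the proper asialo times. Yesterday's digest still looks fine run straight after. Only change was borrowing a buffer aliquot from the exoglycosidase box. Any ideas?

My bet is that the borrowed buffer is contaminated with sialidase. Yesterday's digest clears the LC-MS, and elution at the true asialo times means the sialic acids were gone before the column. Loss in the source would put asialo signals at the sialylated retention times.

There are two causes worth considering:

- Sialidase may have got in from a shared tip, or the tube may be a premixed reaction. A trace can strip fetuin during a long incubation, and fresh buffer is the fix.
- The aliquot may be the wrong buffer, acidic enough to hydrolyse sialic acids during a heating step. This is less likely, since ordinary exoglycosidase buffers at pH 5 to 6 won't do it at 37 °C. Near-complete loss takes something like pH 2 at 80 °C for an hour.

Check the label and spot a little on pH paper first. Then split some of yesterday's good digest three ways, adding fresh buffer, borrowed buffer, or borrowed buffer that has been heated at 95 °C for 10 minutes and cooled. If the digest was acid quenched, bring it back to today's digestion pH first, or you could get a false negative. Incubate at 37 °C for a couple of hours and inject, leaving the remainder for your full digestion time.

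- Loss with only the unheated borrowed buffer confirms enzyme activity.
- Loss with both borrowed portions points to acidity, so measure the reaction pH.
- If none shows loss, prepare fresh fetuin with each buffer through the whole procedure, checking for an overheated block or warm drying in acid.

Meanwhile, I'd restart the prep with fresh buffer and replace any working reagents that shared a tip with the suspect tube. Any samples prepared with it need redoing from the original material, even if their numbers look plausible. Quarantine the aliquot and tell whoever owns the box, since stray sialidase could be spoiling their glycan assignments too.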